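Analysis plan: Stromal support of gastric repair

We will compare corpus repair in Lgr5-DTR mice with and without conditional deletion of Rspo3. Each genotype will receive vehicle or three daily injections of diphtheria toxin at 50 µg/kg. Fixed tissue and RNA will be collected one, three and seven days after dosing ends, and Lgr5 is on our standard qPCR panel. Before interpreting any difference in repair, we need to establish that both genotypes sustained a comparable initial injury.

Initial injury will be defined by day-one loss of cells immunostained for gastric intrinsic factor (GIF). We will count vertically oriented glands in matched regions and calculate each mouse's depletion as 1 − (GIF+ cells per gland ÷ same-genotype vehicle mean). Cells also binding GSII lectin will be reported separately. A pilot will set the success threshold, starting from an unvalidated 80–90%. Histology must confirm missing chief cells, with Ki67 and Gif mRNA recorded as supporting measures.

Neither Lgr5 qPCR nor in situ hybridization will determine inclusion. With Rspo3 intact, day-one Lgr5 can match vehicle levels despite almost complete chief cell loss, apparently through induction in gland and isthmus survivors. Rspo3-deficient mice may lack that response. Equal killing could therefore lower Lgr5 in only one genotype and falsely suggest unequal injury.

Because the evidence is limited and results conflict between laboratories, we will assume neither pattern. We will check Lgr5 against GIF counts in both genotypes at every harvest.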